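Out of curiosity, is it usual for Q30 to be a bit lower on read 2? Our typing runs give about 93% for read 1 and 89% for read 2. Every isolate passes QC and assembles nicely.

Yes, that's entirely normal for Illumina paired-end sequencing, and 93% and 89% are healthy figures. Read 2 is sequenced later, after the template has been resynthesised on the flow cell and the clusters have been through many rounds of chemistry and imaging, so the signal is a little weaker and noisier. Longer inserts also tend to give a slightly poorer second read.

With every isolate passing QC and assembling well, there's nothing to change.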